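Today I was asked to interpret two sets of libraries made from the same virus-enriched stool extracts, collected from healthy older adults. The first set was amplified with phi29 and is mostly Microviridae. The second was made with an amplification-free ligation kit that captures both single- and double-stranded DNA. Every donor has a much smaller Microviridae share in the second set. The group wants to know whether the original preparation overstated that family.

A hasty dismissal of this comparison would throw away a useful control. Replacing phi29 is uninformative when the replacement may also favor single-stranded DNA, as with tagged reverse transcription run straight into PCR. Labs report mixed results there, so that workflow needs checking locally. Our second set, however, was never amplified and captures both genome types. I will compare shares within donors as usual, confirm the kit's recovery with known spike-ins, and report that phi29 probably inflated Microviridae.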